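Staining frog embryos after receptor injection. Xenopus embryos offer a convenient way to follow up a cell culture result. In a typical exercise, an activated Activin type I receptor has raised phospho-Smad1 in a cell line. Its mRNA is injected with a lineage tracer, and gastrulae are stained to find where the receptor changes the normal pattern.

Phospho-Smad1 staining is the sum of the injected receptor's direct output and whatever endogenous BMP signaling survives. These can move in opposite directions. Excess receptor may monopolize shared type II receptors, while its preferred substrate, Smad2, keeps it from phosphorylating much Smad1. Staining can therefore sink below normal, an outcome that unstimulated cultures conceal.

Target ventral cells, where baseline is high, to detect loss, and dorsal cells to detect gain. Confirm that staining worked in ventral cells lacking tracer, and use BMP receptor knockdown as a reference for loss.

The most useful follow-up is to inject the shared type II receptor, both alone and with the activated receptor. Titration predicts that the combination restores signal, possibly above normal. This evidence is indirect, because added partner may simply increase direct output.

Examine substrate competition separately by depleting Smad2 with and without the construct. If the combination produces signal that survives BMP receptor knockdown, direct phosphorylation is likely. Finally, deplete the native Activin receptor before claiming that it normally restrains BMP signaling.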